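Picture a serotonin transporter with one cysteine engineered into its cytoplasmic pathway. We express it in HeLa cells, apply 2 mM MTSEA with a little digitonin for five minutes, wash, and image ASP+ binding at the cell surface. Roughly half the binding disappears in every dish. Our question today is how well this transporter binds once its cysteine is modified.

You cannot tell yet. Inhibition is the fraction modified times the fractional effect of modification, so half the transporters might be untouched. MTSEA is called permeant, yet membranes can limit its access even at millimolar concentrations. Run MTSEA curves at increasing digitonin doses, normalizing each to cells given that dose without reagent. Take the lowest dose that gives maximal inhibition, and confirm that fluoxetine-sensitive membrane binding survives the detergent alone. Your half may become total inhibition. Consider a partial effect only when neither more detergent nor more reagent deepens it.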